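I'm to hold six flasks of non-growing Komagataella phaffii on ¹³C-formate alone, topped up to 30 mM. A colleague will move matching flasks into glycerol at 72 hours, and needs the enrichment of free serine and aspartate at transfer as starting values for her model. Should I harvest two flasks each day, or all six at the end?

One late reading of pools that turn over makes me pause, since anything that rises and subsides beforehand goes unseen. On formate alone, most free metabolites can carry less label at 72 hours than at 24, probably because starving cells draw on unlabelled biomass. If I were asking whether they assimilate formate, I'd harvest at about 24 hours.

But that loss misleads only if I use the late value to describe earlier events. She needs what the pools contain at transfer. If the label has faded by then, the faded value is her correct starting point. I'll harvest all six at 72 hours and give her the mean and scatter.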